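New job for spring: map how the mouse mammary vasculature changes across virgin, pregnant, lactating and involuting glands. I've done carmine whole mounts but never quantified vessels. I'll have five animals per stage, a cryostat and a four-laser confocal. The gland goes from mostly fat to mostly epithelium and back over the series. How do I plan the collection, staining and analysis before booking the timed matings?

I'd use thick cryosections stained for vessels, epithelium and fat, and choose the denominators now. The gland grows and changes composition so much that vessel density can fall while total vessel length rises.

Use age-matched mice of one strain: virgins at 12 to 14 weeks in a consistent estrous stage, pregnancy day 14.5, lactation day 10, and involution day 3 after forced weaning at day 10. Standardize litters to six to eight pups, and mate about 50% extra, since plugs don't guarantee pregnancy. To capture the return to fat, add an involution day 14 group.

Take both fourth glands and weigh them. Keep one for carmine, and fix the other flat in 4% paraformaldehyde for about four hours at 4°C. Sink it in 30% sucrose, embed in OCT, and cut at 50 to 60 µm, with the cryostat near minus 30°C for fatty stages. Keep the interval since last suckling consistent, because milk distends the alveoli.

Stain with DAPI and antibodies to CD31, keratin 8 and perilipin 1 from different hosts, using 0.3% Triton and one to two nights in primary. Put CD31 in far red, where autofluorescence is lowest, and include every stage in each batch. Swap perilipin for a pericyte marker if vessel maturity matters more. Cleared whole mounts are better for network connectivity, or if the fat won't section.

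Collect eight to ten systematically placed 20x stacks across three levels per gland, at about 1 µm steps, avoiding the lymph node. Segment and skeletonize in Fiji, then report vessel length per tissue volume alongside epithelial and fat fractions, plus vessel length within about 10 µm of epithelium per epithelial surface area. Density multiplied by gland volume, estimated from weight, gives approximate total length. Analyze one value per mouse for each measure, expecting five per stage to reveal only large differences.

Before booking, run one virgin and one spare lactating gland through everything.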